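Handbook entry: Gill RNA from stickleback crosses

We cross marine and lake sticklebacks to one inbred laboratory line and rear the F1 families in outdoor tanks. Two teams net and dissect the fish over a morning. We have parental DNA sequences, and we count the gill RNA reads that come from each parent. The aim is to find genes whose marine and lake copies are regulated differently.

The dissections span a morning. Two alleles can respond differently to warming water or time of day, and only effects that scale both equally cancel from their ratio.

1. Pair marine and lake tanks within randomised blocks, and have each team alternate origins. This keeps ancestry from standing in for time.
2. Record order, time, team and tank, because adjustment needs them.
3. Phase parental SNPs, remove mapping-biased reads and count each read once per gene, so that ratios reflect expression.
4. Plot origin against order. If the origins do not overlap, report the comparison as confounded and resample, since adjustment would be extrapolation.
5. Otherwise, fit log2(wild/laboratory count) = origin + block + team + a cubic of order within team, with precision weights. Allow for shared tanks, and simplify the curve if fish are few.
6. Report how many genes respond to order and to origin, and compare origin effects with and without adjustment. In field plants, order can affect more genes than ancestry does. Its importance in gills is uncertain, and this step checks it.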